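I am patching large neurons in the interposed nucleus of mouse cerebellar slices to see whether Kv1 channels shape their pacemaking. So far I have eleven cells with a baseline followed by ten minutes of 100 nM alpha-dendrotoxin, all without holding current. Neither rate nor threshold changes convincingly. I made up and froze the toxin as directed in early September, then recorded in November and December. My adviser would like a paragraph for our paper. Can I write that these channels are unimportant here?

You cannot say that yet, because nothing shows that the channels were blocked. Your stock was about two months old when you began, and properly frozen dendrotoxin may lose activity sooner than that. Another eleven cells would not resolve this.

Start by running a remaining aliquot through your usual tubing onto Purkinje cells, with inhibition left intact. Spontaneous inhibitory currents should increase. If they do, your earlier applications were probably effective. If they do not, you cannot tell when the stock failed, and you need to repeat the experiment. You can also plot each cell's response against stock age, but with no early recordings, a flat plot will offer no reassurance.

For the repeat, dissolve a new vial, note the date, decide your exclusions, and aim to finish in four weeks. This deadline comes from a single laboratory's hindsight and has no measured decay curve behind it, so run positive controls alongside your cells.

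Whichever stock you use, adjust the protocol, since you are looking for a threshold only 1.5 to 4 mV lower and firing roughly 15 to 20 percent faster.

1. Add blockers of fast excitation and inhibition so that altered transmitter release cannot drive the result.
2. Record spontaneous firing at zero current before and during toxin.
3. Inject steady current in toxin until the interspike voltage matches baseline. Your present recordings lack this step, and depolarization can inactivate enough sodium channels to obscure the threshold shift.
4. Average at least 50 spikes per condition, aligned at the peak, and take threshold at 10 V/s.
5. Give one-second steps of increasing size and measure the highest rate sustained in the final 200 ms, which may fall.
6. Look at every cell, because opposite shifts in spike width or interspike voltage can cancel.

Write that the channels contribute little to somatic firing only if verified toxin yields intervals excluding meaningful effects. Until then, give the values and aliquot ages and describe the finding as inconclusive.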